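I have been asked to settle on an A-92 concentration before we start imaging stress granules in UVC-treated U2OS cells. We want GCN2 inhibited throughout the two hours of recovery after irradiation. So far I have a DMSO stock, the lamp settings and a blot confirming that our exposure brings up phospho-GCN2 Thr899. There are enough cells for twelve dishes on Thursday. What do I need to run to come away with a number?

My first thought was to add drug until Thr899 goes blank. But that band can survive doses that already stop GCN2 from phosphorylating eIF2α, and excess A-92 can raise phospho-eIF2α itself. I could end up provoking the response I want blocked, so the substrate has to decide.

Twelve dishes will cover DMSO and 1.25, 2.5, 5, 10 and 20 µM, each irradiated and unirradiated, with our usual recovery. I will blot for phospho-Ser51, total eIF2α and tubulin, and call the phospho/total ratio R. The response left at each dose is (R for UV with drug − R for DMSO alone) / (R for UV with DMSO − R for DMSO alone).

I want the lowest dose that puts this near zero while its unirradiated partner stays at or below baseline. A strong Thr899 band will not change my choice.

Labs have had mixed results with this, so I should check that GCN2 knockdown gives similar suppression and a similar phenotype here. Some granules can form even after GCN2 depletion, so they won't justify more drug.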